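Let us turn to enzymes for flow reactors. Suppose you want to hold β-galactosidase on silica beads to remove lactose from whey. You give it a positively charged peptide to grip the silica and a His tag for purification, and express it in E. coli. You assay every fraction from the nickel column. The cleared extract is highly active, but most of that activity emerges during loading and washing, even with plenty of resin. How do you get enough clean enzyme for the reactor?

Numbers like these arise when folded, soluble enzyme passes the nickel without attaching. Host proteins still bind, so they dominate your eluate. The cationic peptide may promote tag masking or soluble clusters, though nobody has established which. Spinning harder and loading sooner assume the tag is already available.

So intervene before the centrifuge. Take your crude lysate, in 40 mM Tris pH 8.0 and 500 mM salt with EDTA-free protease inhibitors, and bring it to 0.2% sarkosyl, a mild anionic detergent. Mix it gently for fifteen to eighteen hours on the bench. Only then clarify, filter, load and wash. Elute with a gradient to 500 mM imidazole, putting 0.2% sarkosyl in that buffer too, and dialyze the detergent away. Do not assume another detergent will do the same job.

Will the enzyme survive? Sarkosyl shifts conformation slightly while present, but the fold and activity can be retained. Experience is limited to a few proteins, so carry an untreated portion alongside. Blot the unbound fractions, look for clipping, and compare activity per mole of enzyme after dialysis before you coat your beads.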